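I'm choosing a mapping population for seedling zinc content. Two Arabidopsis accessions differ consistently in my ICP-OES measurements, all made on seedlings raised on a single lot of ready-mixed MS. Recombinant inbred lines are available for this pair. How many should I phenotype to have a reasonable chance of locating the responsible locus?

Retest the parents on MS made from individual salts before sizing the population. Give portions 0, 50 and 100 µM citrate at equal pH, and compare the parental zinc ratio using at least three replicates each.

Ready-mixed MS can carry citrate, which the original formula omits, and one product contains 50 µM. It can depress iron and alter zinc unequally across genotypes, even within one lot. You could therefore unknowingly map a citrate response. Whether accessions behave this way is uncertain, so base your power calculation on the retest and map at a stated citrate concentration.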